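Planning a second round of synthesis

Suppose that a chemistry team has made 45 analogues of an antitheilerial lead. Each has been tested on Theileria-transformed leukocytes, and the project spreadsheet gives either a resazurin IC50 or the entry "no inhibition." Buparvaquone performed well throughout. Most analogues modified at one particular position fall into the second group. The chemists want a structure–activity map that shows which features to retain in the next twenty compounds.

Such values arise when living cells reduce resazurin to a fluorescent product, and the leukocytes supply nearly all of that signal. The spreadsheet thus maps effects on the host. An analogue may match buparvaquone in cutting parasite burden yet permit normal growth for days. The apparently ruinous modification could have preserved activity while removing toxicity, in which case the map would steer synthesis away from the most useful compounds.

Rebuild the activity column first, including every "no inhibition" entry. Expose cells to each analogue for 48 hours, starting at 10 µM, beside vehicle and 50 ng/mL buparvaquone. Using DAPI and a parasite nuclear stain, score at least 50 cells per condition on three occasions. Express activity as one minus the treated-to-vehicle ratio of parasite nuclei per cell, and titrate analogues whose effect exceeds control variation.

Now relate structure to parasite reduction, with host counts and toxicity in uninfected cells as separate columns. Evidence for host-sparing activity is narrow and its frequency is unknown, so let these measurements decide whether the position deserves further chemistry.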